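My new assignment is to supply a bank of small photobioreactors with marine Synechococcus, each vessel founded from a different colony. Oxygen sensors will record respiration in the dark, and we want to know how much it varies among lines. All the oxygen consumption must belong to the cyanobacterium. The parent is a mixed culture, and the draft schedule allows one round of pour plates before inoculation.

That schedule could put respiring heterotrophs in my reactors, since pour-plate colonies frequently retain them. I'll try filter plating, which cleans up several Synechococcus strains.

With heterotrophs below half of all cells, preferably below a tenth, I'll dilute to 125 cyanobacteria/mL. Drops of 10 µL go onto a 0.2 µm polyethersulfone membrane lying on 0.3% seawater agarose with Pro99, 1 mm-scale spacing being far too close, so I'll spread them well apart. The agarose also needs 1 mM fresh sulfite, 6 mM bicarbonate and 100,000 live Henriciella/mL. The drops must dry fully before four to six weeks of sealed incubation.

Why would this help? Perhaps the helpers' chemical support crosses the membrane while the dry surface keeps contaminants from swimming over. Or dilution may do most of the cleaning, with the membrane just keeping helpers out of my pick. The explanation is unsettled, and my steps are identical under either account.

I'll screen many picks by marine broth and SYBR Green flow cytometry, replate the failures, and load only lines that pass again after scale-up.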